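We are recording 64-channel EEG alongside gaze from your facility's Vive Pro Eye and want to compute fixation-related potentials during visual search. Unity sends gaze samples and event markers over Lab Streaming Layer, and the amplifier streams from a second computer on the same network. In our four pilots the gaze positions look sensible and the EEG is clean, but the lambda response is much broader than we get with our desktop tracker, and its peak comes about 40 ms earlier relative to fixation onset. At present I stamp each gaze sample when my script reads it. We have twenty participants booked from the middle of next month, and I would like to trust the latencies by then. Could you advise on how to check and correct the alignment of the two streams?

Your gaze timestamps are the likeliest cause. Stamping on reading includes the tracker's delay, so fixations are marked late and lambda appears early, while Unity's frame timing adds jitter that broadens it.

1. Collect gaze through the 120 Hz SRanipal callback instead of Update, saving both the device timestamp and LSL's local_clock().
2. Fit a robust line mapping device time to LSL time for each recording. This removes jitter and drift but leaves a constant delay.
3. Load the XDF with clock synchronization enabled, since you use two computers. Disable automatic dejittering for gaze, as dropped samples can distort it.
4. Measure the remaining delay by recording about 100 horizontal saccades of 15 to 20 degrees in your search scene, with EOG electrodes at the outer canthi. Cross-correlate gaze and EOG velocity, using zero-phase filters, and subtract the lag from the gaze timestamps.
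5. Repeat at the start and end of each session. The lags should agree within about one sample (8 ms).

Try the cross-correlation on your pilots now, using F7 minus F8. Gaze lagging by roughly 40 ms would support this explanation. If jitter persists, take fixation onsets from EOG and use gaze only to identify the target.

Avoid shifting lambda to match the desktop peak, because stimuli and saccade sizes also affect it.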